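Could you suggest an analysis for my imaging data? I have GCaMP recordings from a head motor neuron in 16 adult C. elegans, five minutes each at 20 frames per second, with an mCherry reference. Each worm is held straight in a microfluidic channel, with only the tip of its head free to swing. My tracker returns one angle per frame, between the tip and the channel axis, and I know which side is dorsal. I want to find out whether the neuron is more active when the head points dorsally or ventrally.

Cross-correlate the calcium signal with the signed head angle. Take the GCaMP to mCherry ratio, correct for bleaching, and define dorsal as positive. Calculate the correlation in each worm over lags of a few seconds, remembering that the indicator responds with a delay. Then plot mean activity against angle, allowing for that delay.

Treat each animal as one replicate, and compare its correlation with those obtained after shifting the calcium trace by large random offsets. Repeat the analysis on mCherry alone to check for movement artifacts.

More work would be needed if you were summing absolute angles along a freely crawling worm. That sum blends the travelling body wave with turning, and because one tends to weaken as the other strengthens, real changes can cancel. There you would separate the two using eigenworms, the principal components of posture. Your worms are held straight, however, and you measure a single angle. No body wave enters that number, and your question concerns its sign, so the ordinary signed analysis answers it directly.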